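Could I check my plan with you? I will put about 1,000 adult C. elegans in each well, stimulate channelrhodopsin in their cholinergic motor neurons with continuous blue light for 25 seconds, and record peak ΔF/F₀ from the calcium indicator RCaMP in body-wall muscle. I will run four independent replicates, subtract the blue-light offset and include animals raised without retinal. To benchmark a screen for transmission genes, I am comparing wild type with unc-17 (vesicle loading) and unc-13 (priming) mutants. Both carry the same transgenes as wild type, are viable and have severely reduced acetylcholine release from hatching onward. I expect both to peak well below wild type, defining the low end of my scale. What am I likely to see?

Let's start with what the well reports. RCaMP sees muscle calcium relative to its resting level, so the peak depends on how much acetylcholine arrives, how strongly the muscle responds, and where F₀ sits. Your prediction needs those last two to be similar across strains.

Could blue light alone produce a signal? It could, but the offset subtraction and retinal-free animals cover that. Differences in worm number should largely cancel in the ratio, provided background is small.

The muscle is harder to dismiss. These animals have been short of acetylcholine since hatching, and chronically underdriven muscle tends to compensate by becoming more responsive. Reduced tonic input could also lower resting calcium, shrinking F₀ and inflating the ratio. Neither effect would show up as a response without retinal, and four replicates would simply reproduce both.

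Would the release defect win anyway? With a single brief stimulus and an electrical recording, I'd expect so. But viable mutants retain some release, and you're driving it for 25 seconds and taking the maximum of a slow, accumulating signal. Wild type may hit a calcium or indicator ceiling and then depress, while a trickle of transmitter onto sensitised muscle has time to catch up. Using two genes doesn't protect you, since both impose the same lifelong deprivation.

So I'd expect both mutants to peak near wild type, and quite possibly above it, perhaps with a slower rise. The size of that effect needs measuring, but a screen for low peaks could miss the very genes you want.

I'd run the three strains as a pilot, keeping raw F₀ and the full time courses, and let the retinal-free wells define zero evoked response. Don't assign these mutants to the low end, and score the screen for departures from wild type in either direction.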